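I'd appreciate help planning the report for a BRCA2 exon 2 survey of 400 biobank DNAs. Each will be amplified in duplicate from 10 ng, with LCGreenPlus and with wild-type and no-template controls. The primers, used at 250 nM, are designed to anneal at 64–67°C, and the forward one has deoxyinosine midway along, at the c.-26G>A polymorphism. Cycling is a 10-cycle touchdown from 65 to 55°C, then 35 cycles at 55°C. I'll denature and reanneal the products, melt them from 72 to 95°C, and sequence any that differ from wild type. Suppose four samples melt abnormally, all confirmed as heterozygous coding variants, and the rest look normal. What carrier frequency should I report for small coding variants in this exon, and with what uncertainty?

The count is a fair estimate provided both alleles amplify and heterozygotes melt distinctly. The polymorphism under the forward primer deserves a moment's thought, because losing one allele in c.-26G>A heterozygotes could hide a coding variant. Inosine pairs somewhat better with the template C of one allele than with the T of the other, but midway along a primer that should cost only a few degrees, and the 3′ end remains fully matched. Any preference would be largely confined to the first few touchdown cycles. The 35 cycles at 55°C run about 9–12°C below the design temperature, where both alleles should prime efficiently. A modest imbalance would still give plenty of heteroduplex: even a 3:1 ratio yields roughly 38%, against 50% for equal amounts. No correction for allele dropout is warranted.

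Melting is highly sensitive to small heterozygous changes, and sequencing has confirmed your positives, so the main uncertainty comes from counting only four carriers. Use an exact binomial interval, since the normal approximation is poor at this count. The denominator is 400 people, as duplicates add no independent observations.

Report a carrier frequency for small coding variants in exon 2 of 1.0% (4 of 400), with an exact 95% confidence interval of about 0.3% to 2.5%.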